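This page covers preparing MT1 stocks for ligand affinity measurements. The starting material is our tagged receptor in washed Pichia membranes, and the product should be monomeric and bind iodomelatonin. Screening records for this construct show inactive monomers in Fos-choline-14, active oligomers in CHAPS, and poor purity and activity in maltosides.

Most people would first try abundant CHAPS with a dash of Fos-choline-14, but that brings oligomers back.

1. Solubilize with 0.25% Fos-choline-14 and 0.1% CHAPS (w/v). The former provides micelles, so the latter can protect binding below its own critical micelle concentration.
2. Use 0.1% of each for both columns. Fos-choline-14 should at least match CHAPS by weight to keep receptors separate.
3. Check size and binding, because few mixtures have been characterized. If adjusting, keep Fos-choline-14 fixed and select the lowest CHAPS concentration that gives active monomers.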